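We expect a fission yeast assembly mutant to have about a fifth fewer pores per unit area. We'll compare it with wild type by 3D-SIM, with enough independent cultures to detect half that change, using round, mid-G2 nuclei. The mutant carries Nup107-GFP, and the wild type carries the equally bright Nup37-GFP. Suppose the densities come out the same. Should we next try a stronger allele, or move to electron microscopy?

A null result usually suggests too little replication, but you have allowed for that. What would remain untested is the assumption that two reporters of one structure share a scale. If they don't, the gap between them can cancel a true difference. Should Nup107-GFP happen to read higher than Nup37-GFP, a depleted mutant could look normal, and you'd abandon a useful allele.

I can't tell you that the offset runs that way. Tagged nucleoporins give reproducibly different counts in fission yeast, for no reason yet established, and being equally bright members of one subcomplex doesn't guarantee agreement.

Ahead of either option, and ideally before the first run, put Nup107-GFP into wild type. Measure its baseline across independent replicates, together with the Nup37-GFP strain. Then image the mutant and this new control in every experiment, hold detection settings constant, and judge the allele by its density divided by the same experiment's Nup107-GFP control mean.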